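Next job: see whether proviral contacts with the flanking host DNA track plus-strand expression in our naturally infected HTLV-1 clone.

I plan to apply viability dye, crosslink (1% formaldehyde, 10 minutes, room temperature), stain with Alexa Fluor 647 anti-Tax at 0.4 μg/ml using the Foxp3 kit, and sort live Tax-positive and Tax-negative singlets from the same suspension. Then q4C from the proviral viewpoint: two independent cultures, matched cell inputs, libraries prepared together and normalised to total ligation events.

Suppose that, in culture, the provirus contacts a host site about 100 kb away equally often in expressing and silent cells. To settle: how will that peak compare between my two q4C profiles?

Let's start with what q4C counts: host fragments that were close enough to ligate to the provirus in fixed nuclei. We crosslink before permeabilising or sorting, so the contacts are captured before those steps can provoke a cellular response.

Could the staining create a difference? The Foxp3 fixative adds crosslinking, which can reduce digestion and library complexity. But both populations receive it in the same tube, so we would need it to affect this particular junction differently in expressing cells. Transcription could open the chromatin around the viewpoint, but better cutting there raises recovery of its partners generally, and normalisation largely removes that.

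Then there is the denominator. We measure this site's share of all ligation events, so changes elsewhere could move it. For a false twofold difference, though, the total per cell would have to halve or double while this contact stayed put. Gaining or losing a few other loops should shift it far less, and nothing here suggests wholesale redistribution.

So we expect the 100 kb peak at the same position and about the same normalised height in both profiles, within the variation between cultures. We would read that as a contact that does not track plus-strand expression.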